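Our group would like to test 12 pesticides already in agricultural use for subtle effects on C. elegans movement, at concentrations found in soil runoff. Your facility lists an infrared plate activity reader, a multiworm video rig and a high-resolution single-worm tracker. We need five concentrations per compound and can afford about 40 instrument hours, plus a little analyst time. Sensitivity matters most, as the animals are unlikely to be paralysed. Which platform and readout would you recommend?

I'd use the multiworm video rig, which combines posture measurements with enough animals to detect small changes. The infrared reader is better for gross toxicity, and the single-worm tracker is too slow for 60 conditions.

Spend about three hours on a pilot with vehicle and a low-dose aldicarb series to check sensitivity and plate variation. Then run four plates per condition, each on a different day, with 20 to 30 synchronised young adults per plate. Adding 40 vehicle and positive control plates makes 280, or 28 hours at five minutes' recording plus one for changeover. That leaves nine hours to repeat hits, using the single-worm tracker where finer posture detail would help.

Expose from L4 for 24 hours, with matched solvent at 0.1% or less. Randomise plate order, allow 30 minutes' settling beside the rig, and record at about 25 frames per second with at least 80 pixels per worm length. End with a tap or blue light pulse if available, since stimulation can reveal hidden defects.

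Make forward speed the primary readout, with reversals, pausing, bend amplitude and stimulus response secondary. If bending looks unchanged and analyst time allows, split forward crawling posture into undulation (the first two principal components of control postures) and turning (the remainder), since opposite changes in their amplitudes can cancel in the total. Measure body length too, as delayed growth can mimic a movement defect. Use the analyst for dose trends, with plates as replicates, day as a block and false discovery correction. If the pilot is noisy, screen the top two concentrations with more plates first.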